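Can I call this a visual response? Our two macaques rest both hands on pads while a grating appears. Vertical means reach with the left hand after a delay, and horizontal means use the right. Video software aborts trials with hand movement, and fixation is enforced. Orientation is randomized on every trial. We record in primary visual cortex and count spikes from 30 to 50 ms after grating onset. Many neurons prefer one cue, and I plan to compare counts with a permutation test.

Best answer: Yes. Post-cue tuning becomes suspect when an animal has had time to make tiny, instruction-specific movements that pass the video threshold. In that case, you would first try decoding the instruction from each animal's residual motion. Your window, however, closes at 50 ms, when the visual signal is just arriving in cortex. That is too early for a hand movement chosen from the grating's orientation to affect those spikes, and randomization prevents anticipation. Run your permutation test, correct for testing many neurons, and report the preference as visual.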